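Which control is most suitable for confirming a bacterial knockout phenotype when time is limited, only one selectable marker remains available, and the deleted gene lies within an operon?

Use complementation in trans, spending your last marker on a low-copy plasmid carrying only the deleted gene. Rescue shows that the phenotype comes from losing that gene, and argues against both polarity on downstream genes and a secondary mutation in one experiment.

Clone the coding region with a ribosome binding site behind the operon's own promoter or a weakly induced one, since an internal gene usually has no promoter of its own. Compare the complemented mutant with the mutant and wild type each carrying empty vector, all under the same antibiotic and inducer conditions. That takes just one marker and about a week in a tractable organism. Try a few inducer levels, including none, because overexpression can be toxic or mask the defect.

If rescue is absent or partial, confirm that the construct is expressed, then check downstream transcripts by RT-qPCR. Rescue by the downstream genes alone points to polarity, so build that construct in the same vector at the outset to save time. The fix then is an unmarked, in-frame deletion. If your cassette has FRT or loxP sites, excising it often relieves polarity and recovers a marker.

Single-copy integration, such as mini-Tn7, is better when dosage matters or selection can't be maintained, as in animals. Restoring the native locus is less informative here, because it repairs any polar effect too.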